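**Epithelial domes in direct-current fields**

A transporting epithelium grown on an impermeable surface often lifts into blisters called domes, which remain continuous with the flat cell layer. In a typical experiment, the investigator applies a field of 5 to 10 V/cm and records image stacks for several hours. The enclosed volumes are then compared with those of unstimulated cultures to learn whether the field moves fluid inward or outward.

Stop the sheet from migrating before interpreting these volumes. The field drives electrotaxis, which probably disrupts dome rims and can produce deflation despite inward transport. Titrate the PI3K inhibitor LY294002 to near-zero migration, starting around 25 µM, since excess reverses the movement. Measure velocity around each dome, retain only those within a cutoff set from sham motion, and compare them with drug-treated shams. Expect inflation, because lumens appear to fill whichever cell surface faces them. The evidence is narrow, so check that deflation gives way to inflation as local speed falls.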